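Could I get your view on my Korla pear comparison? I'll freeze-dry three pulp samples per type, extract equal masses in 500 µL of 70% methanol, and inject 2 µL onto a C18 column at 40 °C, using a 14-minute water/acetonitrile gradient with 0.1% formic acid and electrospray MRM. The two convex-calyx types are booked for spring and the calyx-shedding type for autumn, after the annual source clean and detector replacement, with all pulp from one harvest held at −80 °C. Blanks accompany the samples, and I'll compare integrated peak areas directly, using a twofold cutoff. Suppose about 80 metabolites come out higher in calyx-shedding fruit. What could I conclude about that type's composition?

The part I would look at hardest is the booking. Every calyx-shedding sample will be measured after the source clean and detector replacement, and every convex-calyx sample before them, so pear type and instrument state change together. Raw MRM areas depend on ionisation, ion transmission and detector gain. Drift within a batch is often only tens of percent, which your twofold cutoff would mostly absorb, but replacing a tired detector and cleaning a fouled source can plausibly raise response twofold or more. That is the direction of your result, and even a 1.5-fold gain would carry a real difference of only about 1.3-fold over the threshold.

Your blanks reveal background and carryover, but they don't measure sensitivity, and the three replicates could agree beautifully while sharing the same bias. Normalising to total signal would help only partly, because source condition affects compounds unequally. The autumn pulp will also have been stored longer, although at −80 °C I would expect that to be minor for most metabolites and an unlikely explanation for 80 increases.

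You therefore couldn't conclude that calyx-shedding fruit is richer in those metabolites. Some differences may be real, but many probably reflect improved instrument response, and these data cannot separate the two. The comparison between the two convex-calyx types is unaffected if they run together.

I would keep all the pulp frozen, then freeze-dry, extract and run all nine samples in one randomised batch, with internal standards and a pooled quality-control sample injected throughout. If the spring booking must stay, retain pulp from both convex-calyx types and rerun it alongside the calyx-shedding samples in autumn. Base your composition claims on that same-session comparison.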